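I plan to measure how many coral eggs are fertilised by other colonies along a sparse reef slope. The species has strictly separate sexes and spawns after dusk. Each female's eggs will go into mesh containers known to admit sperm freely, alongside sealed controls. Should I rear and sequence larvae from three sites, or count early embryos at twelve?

Most people would ask whether the mesh keeps sperm out, but yours is known to let it through.

The subtler issue is equating a total with one of its possible sources, which exaggerates that source if another contributes. In hermaphroditic corals, a few percent fertilisation can come entirely from the parent's own sperm. It can happen hours late and escape sealed controls, leaving genotypes as the only proof of outcrossing.

For that to happen, however, the egg donor must make sperm, and your females make none. Every fertilising sperm comes from another colony, however low the rate.

Count embryos at twelve sites. Score cleavage at the normal time, compare it with your sealed controls, and report the percentage fertilised for each female.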